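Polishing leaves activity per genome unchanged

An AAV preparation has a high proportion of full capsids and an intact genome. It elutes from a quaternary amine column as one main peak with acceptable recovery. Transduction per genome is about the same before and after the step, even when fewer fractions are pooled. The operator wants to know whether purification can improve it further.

For AAV8, include 10 mM MgCl₂ in both gradient buffers, reject the late peak, and promptly neutralize the pool. For other serotypes or columns, screen 2, 5 and 10 mM rather than trusting 2 mM.

Late full capsids are marked mainly by an exposed VP1 N-terminus, with minimal additional deamidation. Without magnesium they largely merge with the product, defeating narrower cuts, and CsCl banding also retains them. Expect roughly 20% improvement at best. Their weaker transduction has only tentative support, in AAV8, so verify it over a genome-matched dilution series.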